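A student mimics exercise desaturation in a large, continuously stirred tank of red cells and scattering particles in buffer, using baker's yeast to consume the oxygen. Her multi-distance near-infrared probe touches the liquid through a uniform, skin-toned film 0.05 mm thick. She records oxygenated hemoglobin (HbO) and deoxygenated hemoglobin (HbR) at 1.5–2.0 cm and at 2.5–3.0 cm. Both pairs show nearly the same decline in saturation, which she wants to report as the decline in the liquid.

**Question 1. When can two detector pairs agree and still understate a decline?**

This happens when both sample a layer whose saturation changes less than the target's. On an exercising limb, a few millimetres of fat can have that effect. One would then compare people's falls with their adipose thickness and look for higher total hemoglobin at the longer separations.

**Question 2. Does the tank contain such a layer?**

It does not. Stirring keeps the liquid uniform, and its only covering is 0.05 mm thick. The film removes about the same fraction of light at every distance. It therefore moves the intercept of log amplitude against distance while barely affecting the slope, from which saturation is derived. Nothing here plays the part of fat.

**Question 3. How should she obtain her answer?**

She should calculate saturation as 100 × HbO/(HbO + HbR) for each pair and subtract the final value from the starting value. She can report those declines as measurements of the liquid, with their variation across repeat runs. No adjustment for the covering is needed.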